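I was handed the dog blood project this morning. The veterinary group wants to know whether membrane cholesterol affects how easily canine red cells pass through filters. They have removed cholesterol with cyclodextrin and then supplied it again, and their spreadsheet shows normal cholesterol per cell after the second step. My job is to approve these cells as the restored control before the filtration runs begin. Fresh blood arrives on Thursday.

If I approve the spreadsheet alone, I could pass cells whose rim cholesterol domains never returned. Such cells can filter badly despite normal content.

On Thursday I will stain living cells from all three conditions with mCherry-D4, which binds cholesterol, and take confocal images at one temperature and spreading time. I will tally edge and centre spots, because brightness cannot establish that domains exist. Both the tally and the edge share must match untreated replicates.

I cannot assume dogs share this pattern, so I will first look for rim domains in untreated cells.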